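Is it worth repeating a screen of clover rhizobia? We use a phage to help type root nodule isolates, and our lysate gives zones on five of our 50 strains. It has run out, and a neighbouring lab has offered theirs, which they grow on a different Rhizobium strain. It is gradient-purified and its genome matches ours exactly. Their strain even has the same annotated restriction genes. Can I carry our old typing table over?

Repeat the screen. The bacterium that last produced a phage can change its spot range severalfold, so five positives could become thirty or more, or could fall. Host-dependent DNA methylation is the suspected reason, and matching sequences, matching gene lists and purification cannot exclude it. How often large shifts occur in rhizobia is uncertain, so check directly. Grow the phage on both strains, adjust to equal titre, and spot both stocks across the panel in triplicate. Keep a separate typing table for each, and plate dilutions before calling any zone an infection.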